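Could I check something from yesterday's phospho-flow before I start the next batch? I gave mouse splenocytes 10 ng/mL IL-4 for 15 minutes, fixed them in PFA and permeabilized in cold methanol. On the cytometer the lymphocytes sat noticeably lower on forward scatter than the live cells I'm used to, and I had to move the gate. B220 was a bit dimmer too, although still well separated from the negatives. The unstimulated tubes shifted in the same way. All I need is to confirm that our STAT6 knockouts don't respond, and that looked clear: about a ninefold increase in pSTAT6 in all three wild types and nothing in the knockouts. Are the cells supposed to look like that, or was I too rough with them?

Yes, they're supposed to look like that. PFA followed by methanol shrinks lymphocytes and lowers forward scatter, and methanol often dims surface staining, including B220. Your unstimulated tubes shifted too, which fits a processing effect. A ninefold response in all three wild types and none in the knockouts answers your question, so run the next batch the same way.

- Save the adjusted gate, and check that the forward scatter threshold isn't clipping the smaller cells.
- Keep fixation time and methanol conditions consistent.
- Include a stimulated wild type in every run, so a flat knockout remains interpretable.

If it helps with scheduling, you can hold the fixed cells in methanol at minus 20 °C for several days and stain them together.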